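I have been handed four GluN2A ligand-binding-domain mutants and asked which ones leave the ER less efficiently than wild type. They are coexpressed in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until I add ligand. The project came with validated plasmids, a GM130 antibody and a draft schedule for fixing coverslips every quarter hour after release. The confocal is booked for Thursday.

Before following that schedule, I need to ask whether wild type would give a Golgi signal. With GluN2A as the partner, I expect a flat GM130 curve even though receptors reach the surface within an hour. GluN1/GluN3A builds up in the Golgi, but my normal and retained receptors could look identical. I will score surface arrival.

I'll transfect GluN1 and untagged GluN2A at 1:2, wait a day, and give 1 µM ligand for 60 minutes, keeping untreated partners for every construct. Then I'll fix for seven minutes in 4% paraformaldehyde, stain for mNeonGreen without detergent using a far-red secondary, and refix.

My score is whole-cell far-red over green, background-subtracted and normalized to released wild type. I want at least 50 cells per condition across independent transfections, with log scores analyzed by variant and ligand. Any deficit might also reflect internalization, which antibody uptake can test.

The Golgi evidence is thin and labs disagree, so I'll pilot both stains on wild type, including GluN3A at 0 and 30 minutes as my Golgi control.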